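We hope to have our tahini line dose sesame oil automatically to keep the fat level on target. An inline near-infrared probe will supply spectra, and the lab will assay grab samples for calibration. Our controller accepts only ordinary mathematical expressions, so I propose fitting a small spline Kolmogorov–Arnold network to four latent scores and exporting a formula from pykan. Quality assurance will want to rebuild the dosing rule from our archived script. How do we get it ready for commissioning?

The natural first move is to archive a seed, export once and quote the network's R². That score will rebuild, but your dosing rule may not. For tahini spectra, pykan's conversion from splines to symbols can deliver an accurate formula or a hopeless one from the same script and seed.

You could repeat conversions within and across seeds, save them all and keep the best validated one. Since your formula has to be rebuilt, though, avoid conversion by training with elementary edge functions, such as Chebyshev polynomials.

Map each score to [−1, 1] and clip it there. Seed before creating the weights, and let cross-validation select the basis. On these spectra, the same starting weights then give the same formula, with fidelity above 0.999 even for new lots. Fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))², comparing formula outputs e with network outputs n.

Record fidelity and the error against assays on validation grab samples. Once that error meets your dosing tolerance, archive the script and load the formula into the controller, scaling and clipping included.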